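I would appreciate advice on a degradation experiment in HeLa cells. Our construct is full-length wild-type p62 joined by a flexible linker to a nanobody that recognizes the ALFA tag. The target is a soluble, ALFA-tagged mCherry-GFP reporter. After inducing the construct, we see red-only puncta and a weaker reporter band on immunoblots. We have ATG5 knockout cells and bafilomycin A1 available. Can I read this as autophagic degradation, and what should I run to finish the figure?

Yes, that is the natural reading, and the standard controls will test it. Soluble targets can be a problem when a degrader recruits p62 through a binder that breaks up its oligomers, as a UBA nanobody can. Your nanobody binds the tag on the cargo, and p62 is attached by direct fusion. Nothing in the construct is a p62 binder, so you have no binder-induced disassembly to investigate.

Go ahead with these steps.

1. Compare induced cells with uninduced cells, with cells expressing the nanobody alone, and with cells expressing p62 alone.
2. Count red-only puncta per cell across independent experiments. Acid quenches GFP while mCherry persists, so these puncta report lysosomal delivery.
3. Quantify full-length reporter against total protein, and include an untagged reporter to check specificity.
4. Add bafilomycin A1, which should reduce red-only puncta and slow reporter loss.
5. Repeat in the ATG5 knockout, checking that the fusion is expressed comparably.

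If loss depends on the tag, lysosomal acidification and ATG5, report it as targeted autophagic degradation.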